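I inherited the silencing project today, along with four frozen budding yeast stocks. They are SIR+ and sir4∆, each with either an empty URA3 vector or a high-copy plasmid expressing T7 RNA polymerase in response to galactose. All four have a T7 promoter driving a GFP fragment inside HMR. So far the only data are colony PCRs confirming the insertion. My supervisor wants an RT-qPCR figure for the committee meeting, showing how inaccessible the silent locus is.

My first thought is to keep them in galactose throughout and avoid worrying about induction kinetics. But that would give the polymerase generations to get through. Silent chromatin holds it off well initially and then leaks, so I could turn a barrier of a hundredfold or more into one of a few fold. Perhaps replication offers brief openings. That isn't established, but either way I need to control when exposure begins and look soon afterward.

So no galactose touches these stocks beforehand, even when I streak them. I'll start three separate overnights per strain at 30°C in uracil dropout medium with 2% raffinose, since cells coming out of glucose would respond slowly. In the morning I'll set them back to OD600 0.15 in the same medium and collect my zero at 0.7.

Then 10 mL of warm 20% galactose goes into each 90 mL of culture, giving 2%. I'll collect after 30 minutes and after 1, 2, 4 and 8 hours, topping up with warm galactose medium to stay around 0.7–0.8. Each collection needs two quickly spun, snap-frozen pellets for the −80°C freezer, one for RNA and one for protein.

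What else could fool me? SIR+ cells might simply make less polymerase, so I'll blot for it across both series. Open HMR has its own background transcription, which the empty vectors will reveal. Oligo(dT) could miss T7 transcripts, so I'll use random primers on total RNA. A dilution series of sir4∆ RNA will set my detection floor, and any SIR+ value below it permits only an "at least" claim.

I'll plot (reporter/control in sir4∆) ÷ (reporter/control in SIR+) against time. The headline will be the two-hour value, labeled as such, provided my pilot shows the mutant well induced while SIR+ has barely moved. I mustn't write "prevents binding" in the legend, since inhibition after binding would look identical.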